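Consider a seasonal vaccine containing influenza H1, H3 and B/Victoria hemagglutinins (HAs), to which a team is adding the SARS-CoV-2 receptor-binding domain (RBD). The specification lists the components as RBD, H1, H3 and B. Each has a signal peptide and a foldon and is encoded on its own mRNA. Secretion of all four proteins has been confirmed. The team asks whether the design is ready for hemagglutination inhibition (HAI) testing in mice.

A hasty review would send this design back because B HA is listed last, delaying the work for no benefit. Order matters when antigens are fused into one polypeptide. There, a domain ahead of B HA can weaken the response to B and sometimes to its neighbor, despite foldons and long linkers, so B goes first and additions go last.

Here, each antigen is translated from its own mRNA. B HA already follows its own signal peptide, and its place in the specification has no physical meaning. The team should proceed with the constructs as they are.

Run the usual comparison for a combination vaccine. Immunize one group with the three HA mRNAs and another with those three plus the RBD mRNA, matching the HA doses and the schedule. Measure HAI against all three strains. For each strain, subtract the HA-only group's mean log2 titer from the combination group's to obtain d. Report the geometric mean titer ratio, 2^d, and check whether its confidence interval excludes a loss large enough to matter.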